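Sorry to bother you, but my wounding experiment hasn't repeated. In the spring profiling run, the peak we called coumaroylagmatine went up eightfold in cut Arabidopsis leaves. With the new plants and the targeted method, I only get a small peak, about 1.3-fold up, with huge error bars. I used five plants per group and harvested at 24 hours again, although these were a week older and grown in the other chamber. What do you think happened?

My best bet is that the two methods aren't measuring the same peak, since the spring identity sounds tentative and a small, erratic signal is what you'd get from a wrong or barely detectable one. The quickest test is to run leftover spring extracts and the new ones together on both methods, with a coumaroylagmatine standard if possible.

1. If the spring extracts show their rise only by profiling, it's the identity or the targeted method. Compare the original peak's retention time and MS/MS with the standard, expecting m/z 277.17 and a strong 147 fragment in positive mode. If they match, optimise the transition, check spike recovery and make sure the window covers both cis and trans isomers. If they don't, build the method around the spring peak's own fragments, as you may have a real wound marker under the wrong name.
2. If both methods show the rise in the spring extracts but not the new ones, it's probably the plants. Age, light and humidity can change the size and timing of the response, and pests or handling can induce the controls. High controls suggest prior stress, while low wounded values suggest weak induction or a missed maximum.
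3. If the rise rests on one or two spring plants, or on controls near the noise, eightfold was probably an overestimate. Plot the individual values, because the top hits in a screen often shrink on repeating.

If no spring extract survives, the old raw files and the new extracts run by profiling will still tell you a lot.

For the repeat, I'd use the original chamber and age, eight to ten plants per group, and separate plants at 0, 6, 24 and 48 hours. Wound the same leaf positions identically, keep time-matched controls apart, and freeze immediately. Save some tissue at one hour for JAZ10 expression or jasmonate, which will show whether the wounding worked even if this compound stays flat.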